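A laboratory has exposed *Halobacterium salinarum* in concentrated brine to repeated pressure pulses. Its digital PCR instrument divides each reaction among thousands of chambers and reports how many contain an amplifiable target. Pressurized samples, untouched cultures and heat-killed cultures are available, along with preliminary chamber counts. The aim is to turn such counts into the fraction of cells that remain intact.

A chamber turns positive whenever it receives an amplifiable template, regardless of whether the source cell was alive. If a fraction p is positive, the mean number of templates per chamber is λ = −ln(1 − p).

Let propidium monoazide (PMA) leave a fraction a of intact-cell templates amplifiable, and a fraction b of damaged-cell templates. For an intact fraction f, the ratio R = λ(with dye)/λ(without dye) equals af + b(1 − f). Hence f = (R − b)/(a − b). Simply reading R as survival requires a near one and b far below f.

Three things raise b. Salt weakens PMA, the S-layer appears to limit access, and short targets often contain no blocking lesion. Plain dilution risks rupturing live cells, but 15% sucrose lets them tolerate 2 M NaCl and S-layer disaggregation by EDTA, keeping a near one.

In qPCR terms, b ≈ 2^−ΔCt. Spheroplasting with a long target corresponds to over ten cycles, so b is below 1/1,000. Without EDTA, expect around six cycles, or 1/60. With a short target, expect three, or 1/8. Both requirements therefore enter the procedure.

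1. Gently suspend pelleted cells in 0.5 ml of 2 M NaCl, 25 mM KCl and 15% sucrose.
2. Bring EDTA to 5 mM and wait ten minutes. Increase it if live controls still contain rods.
3. Make two 0.25 ml portions, one with 50 µM PMA, and hold both in darkness for ten minutes with occasional mixing.
4. Expose both to 470 nm LEDs at 0.5 cm for forty minutes, rocking on ice inside a foil-lined box.
5. Vortex 5 µl with 45 µl water for one minute, dilute into counting range, and amplify about 580 bp.
6. Obtain a from live cells and b from cells heated at 70°C for ten minutes, then solve for f.

These expectations come from qPCR on one strain. Check long-target performance in the chambers using known live/dead mixtures, and use microscopy to confirm that pressurized survivors withstand spheroplasting. Dead cells with sealed membranes still contribute to f.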